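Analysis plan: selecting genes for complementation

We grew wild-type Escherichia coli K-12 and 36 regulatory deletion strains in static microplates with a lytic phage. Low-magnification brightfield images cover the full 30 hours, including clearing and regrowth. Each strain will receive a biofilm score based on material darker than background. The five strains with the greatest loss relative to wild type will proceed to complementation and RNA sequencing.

Before ranking, we will image a strain lacking matrix synthesis, with and without phage. Lysis can leave matrix-deficient cells in large clumps, so scoring all dark material could drop our most defective strains from the shortlist. Evidence comes from one other species, making this control decisive. If its clumps exceed wild-type colonies in size, we will apply one maximum object area to all wells; if sizes overlap, we will label matrix instead. Held-out infected control wells must score near zero while genuine colonies remain. Matrix staining will confirm the five candidates.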